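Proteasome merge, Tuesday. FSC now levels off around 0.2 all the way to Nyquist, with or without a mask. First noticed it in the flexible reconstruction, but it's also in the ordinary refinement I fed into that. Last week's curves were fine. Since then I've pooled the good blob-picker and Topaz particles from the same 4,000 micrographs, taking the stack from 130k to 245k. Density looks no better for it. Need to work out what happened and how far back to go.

Almost certainly I've put the same particles in twice. The blob picker and Topaz will have found largely the same proteasomes on those 4,000 micrographs, and when two copies land in opposite half-sets, their shared noise correlates at every frequency. That explains the plateau with or without a mask, and why nearly doubling the stack did nothing for the density. The flexible reconstruction just inherited it, so I only need to go back to the merge.

The quickest check is also the fix. I'll run Remove Duplicates on the refined, pooled stack, using the alignment shifts, since the two pickers may center the same particle differently. A minimum separation of about 50 Å is a sensible start, well below the width of a proteasome. I'd expect the count to fall much of the way back to 130k. Overlaying the survivors on a few micrographs will show whether any side views are still picked twice along their length, in which case I'll try 80 to 100 Å.

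Then I'll rerun the ordinary refinement with a fresh half-set split, starting from last week's map low-pass filtered to 30 Å. The FSC should fall to zero again. Everything downstream of the merge needs redoing, including any CTF refinement or polishing and the flexible model's training, and none of the pooled resolution figures should be quoted.

If few duplicates turn up, I'll first check whether the two sets refer to different imports or motion-correction runs, because different micrograph identifiers can hide them. Failing that, I'll refine the Topaz set alone. A plateau there would point to repeats or an extraction problem within that set, while a clean curve would put the fault back on the pooling.

Last week's 130k stack remains the fallback, and if the deduplicated map is no better, I'll carry on with that. Before dropping the Topaz-only particles, though, it's worth seeing whether they add any rare views.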